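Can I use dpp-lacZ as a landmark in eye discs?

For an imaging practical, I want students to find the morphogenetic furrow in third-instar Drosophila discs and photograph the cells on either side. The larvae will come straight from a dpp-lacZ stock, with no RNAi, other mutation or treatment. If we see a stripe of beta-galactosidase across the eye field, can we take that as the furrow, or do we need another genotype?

Yes, take the stripe as the furrow. Otherwise unperturbed discs carrying dpp-lacZ form a furrow, and the reporter marks it, as phospho-Mad staining does.

An extra genotype becomes necessary when you want to blame a defect on a knockdown. With ey-Gal4-driven Cdc16 RNAi, for instance, the furrow forms and advances poorly, but adding one dpp-lacZ line prevents it from forming. There you need knockdown animals without the reporter to learn what the RNAi itself does. Your larvae have no knockdown or other perturbation, and you are only locating a structure, so that comparison has no job to do.

Have the students dissect wandering larvae, fix the discs and stain for beta-galactosidase. They can orient each specimen by the antennal portion, which is anterior, then find the stripe running along the indentation across the eye field. Staining at the margins or in the antennal portion should not be confused with it. Differentiating photoreceptors lie behind the stripe, and undifferentiated cells lie ahead of it. Run the practical with the stock you have.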